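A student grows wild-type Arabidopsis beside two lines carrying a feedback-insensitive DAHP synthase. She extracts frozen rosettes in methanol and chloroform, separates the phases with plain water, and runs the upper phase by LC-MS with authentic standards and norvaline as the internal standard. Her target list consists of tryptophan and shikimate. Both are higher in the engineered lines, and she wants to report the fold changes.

A hasty review would reject sound measurements just because these plants were extracted with water.

**Question 1. When does a water extraction mislead in such plants?**

It misleads when phenylalanine or its immediate precursors are measured. Deregulated DAHP synthase can cause arogenate to accumulate, and about half of it becomes phenylalanine in an unbuffered extraction, inflating the reading by up to sixfold. That work needs phase separation at pH 10, alkaline resuspension, and chromatography that resolves the two compounds, since arogenate also gives phenylalanine ions in the spectrometer.

**Question 2. Does that problem reach her results?**

It does not, because she measures only tryptophan and shikimate. Arogenate breakdown produces neither, and both can be measured with either water or alkaline buffer.

**Question 3. How should she proceed?**

She should keep her extracts and analyse them as usual. She normalises each peak to norvaline, converts it to an amount with the standard curve, and divides by fresh weight. She then reports each line's mean relative to wild type, with the uncertainty across biological replicates.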